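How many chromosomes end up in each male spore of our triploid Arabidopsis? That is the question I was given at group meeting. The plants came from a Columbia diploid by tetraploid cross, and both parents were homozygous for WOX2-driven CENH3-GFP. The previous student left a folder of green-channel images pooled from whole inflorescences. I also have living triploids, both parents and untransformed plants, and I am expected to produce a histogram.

A green dot in these images can arise in two ways. Early on, meiocytes, tetrad spores and newly freed microspores typically have one autofluorescent body, which owes nothing to GFP and fades at the mid-uninucleate stage. Later, at the late uninucleate stage, WOX2-driven protein becomes visible at the centromeres. Pollen mitosis then turns dots into doublets, after which vegetative labeling spreads out and the other nuclei condense.

A pooled histogram would therefore partly describe the ages of the cells. A young spore with eight chromosomes could land in the bin for one. I need fresh images restricted to late uninucleate spores, while the lone nucleus remains decondensed.

Here is my order of work:

1. I check that the stocks really use WOX2 and retain endogenous CENH3, for which the C-terminal fusion is no substitute.
2. I run a developmental series from the diploid parent and an untransformed plant at the same laser power and gain. Counting can begin where the untransformed dot has disappeared and the parent's centromeres stand out. This timing may not hold everywhere, given mixed reports from other laboratories, so my controls decide.
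3. I accept triploid-derived spores by appearance before counting them. They must be enlarged and vacuolate, with one nucleus and no doublets.
4. I section each nucleus optically from top to bottom, with a target of three replicates of at least 100 spores. I annotate especially large or intense dots as likely fused signals.
5. I set the complete histogram against the diploid parent's.

Fifteen chromosomes divided two ways should put the peak at seven to eight. The diploid should peak at five, with a small lower tail that reveals my undercounting. The triploid values will also lean low, so any claim that chromosomes were actually lost must wait for meiosis II spreads and a check for micronuclei in tetrads.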